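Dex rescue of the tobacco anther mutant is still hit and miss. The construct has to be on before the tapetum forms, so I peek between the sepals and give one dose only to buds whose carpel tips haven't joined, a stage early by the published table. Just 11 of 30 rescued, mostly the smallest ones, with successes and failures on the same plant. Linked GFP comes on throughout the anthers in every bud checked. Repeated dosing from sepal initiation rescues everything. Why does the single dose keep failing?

Most likely you are dosing many buds too late. Tobacco carpels close so slowly that "unfused" spans several anther stages, despite the table. The inner tapetum appears while they are still open, roughly two days before fusion under short days, and the outer tapetum at about the time they join. The gap may differ in your line and conditions, but if the tips are nearly meeting, expect an inner tapetum already.

That fits your results: the smallest buds rescue best, early repeated dosing always works, and GFP shows that dex is reaching the anthers. Aim for carpels just beginning to arch, or younger, because the construct also needs time to make protein, and cell fate may be settled before the layer is recognisable.

The other real possibility is that one pulse fades before the requirement ends, since repeated dosing is both earlier and longer. That fits less well, because the smallest buds would be the likeliest to run out too soon.

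To check the staging, fix and section about ten undosed buds chosen exactly as usual, plus some smaller ones, recording bud length, carpel shape and pistil length. Include matching wild type, where the tapetum is easier to identify, and count wall layers in transverse sections through the middle of the anther. Score the inner tapetum, on the connective side, separately from the outer. If some of your usual buds already have either, or dividing precursors, your marker is too late. Set a new cutoff by pistil length, comfortably below the size at which those divisions start, and use the matching bud length to choose buds on the plant.

Alongside that, tag and measure buds in three size classes, from as small as you can treat up to your current size. Give about ten per class a single dose, and another ten the same dose repeated two and four days later, with a few solvent controls. Put the treatments on separate plants, since dex can spread. If small buds rescue with either treatment and large ones with neither, it is timing. If repeats improve rescue at the same starting size, duration matters too. GFP can outlast your protein, so don't take it as proof of continued activity.

If you just need rescued flowers or seed, keep dosing repeatedly from sepal initiation.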